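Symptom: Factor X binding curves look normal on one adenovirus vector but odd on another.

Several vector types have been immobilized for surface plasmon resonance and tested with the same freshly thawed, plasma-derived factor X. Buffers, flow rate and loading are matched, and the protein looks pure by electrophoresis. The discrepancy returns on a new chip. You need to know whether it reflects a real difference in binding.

Possible cause: The stock may hold trace active factor Xa. Only some adenovirus types are affected, so identical protein can yield a repeatable but false difference. Electrophoresis may overlook Xa, and a sizing column removes it poorly.

Remedy: Inactivate it covalently with GGACK at a final 125 µM, on ice for 30 minutes. Dialyze away the excess at 4°C against pH 7.4 buffer containing 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂. Dialyze the vectors separately in the same buffer. Remeasure the protein (human factor X at 1 mg/mL, or 17 µM, reads about 1.16 at 280 nm over 1 cm). Repeat every vector with treated stock on new surfaces, since the old particles may have been cleaved.

Verification: A chromogenic Xa assay should show no remaining activity. Evidence for this artifact is anecdotal, cleavage is unconfirmed, and the bias could run either way. Gauge it against mock-treated stock on additional fresh surfaces. If the oddities survive treatment, examine aggregation and mass transport.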